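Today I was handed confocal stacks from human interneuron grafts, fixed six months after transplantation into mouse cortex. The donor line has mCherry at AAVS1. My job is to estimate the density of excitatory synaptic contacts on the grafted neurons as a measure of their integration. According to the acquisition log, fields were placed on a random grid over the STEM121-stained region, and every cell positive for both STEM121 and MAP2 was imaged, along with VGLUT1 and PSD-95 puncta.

Seeing mCherry in the line description makes me ask whether it decided which cells got imaged. Grafted progenitors can lose reporter expression on their way to becoming neurons, AAVS1 notwithstanding. If someone had searched for red cells, I might be holding a collection short of mature, heavily innervated neurons, and my density could come out low. I would then need to know how many human neurons had been invisible.

The log answers that. The grid was laid over a human-specific stain, and cells qualified through STEM121 and MAP2. Neither marker depends on the transgene, so any neurons that stopped making mCherry were imaged along with the rest. Scoring red brightness would not alter my estimate.

I'll do the standard analysis. I'll trace the human dendrites, count PSD-95 puncta within them that are apposed to VGLUT1, and divide by dendritic length, keeping thresholds consistent. Then I'll average within each mouse and summarize across mice. I can report this as the density of putative excitatory contacts on grafted neurons, without assigning those contacts to host or donor axons.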